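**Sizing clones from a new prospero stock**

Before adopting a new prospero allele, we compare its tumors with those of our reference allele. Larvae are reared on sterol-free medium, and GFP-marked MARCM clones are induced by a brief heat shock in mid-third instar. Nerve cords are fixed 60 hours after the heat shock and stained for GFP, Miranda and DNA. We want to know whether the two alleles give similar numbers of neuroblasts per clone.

GFP undercounts late-induced prospero clones when larvae are kept from pupariating for about a week after induction. By then the neuroblasts are quiescent-like, and many have lost the label while retaining Miranda. These cords are fixed at 60 hours, when the clones are young and that prolonged arrest has not occurred. Use GFP to define the clones in the ordinary way.

1. Process both stocks together, with the same heat shock, temperature and antibody mix. Differences in handling can change clone size or brightness.
2. Include siblings that received no heat shock. They reveal any background clones in the stock.
3. Code the slides before imaging. The scorer should not know which allele is present when judging a boundary.
4. Image each cord through its full depth with fixed settings. Space the planes so that every nucleus appears in several, which prevents small cells from being skipped.
5. Outline each separate GFP-positive clone in three dimensions. At this age, the label is a suitable guide to its extent.
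6. Compare the same region in both stocks, and flag patches that appear to have merged. Lineages differ in growth, and two touching clones would be scored as one large clone. Shorten the heat shock next time if merging is common.
7. Count the Miranda-positive cells inside each outline, marking each nucleus once in the DNA channel. GFP establishes clone membership, and Miranda establishes which members are neuroblasts.
8. Calculate the mean neuroblast count per clone for each larva, and compare alleles with larvae as the replicates. Clones from one animal are not independent.
9. Report the difference with its confidence interval, along with the diet, induction stage and chase length. Others need those details to repeat the comparison.

Take the resulting counts at face value, with no adjustment for unlabelled cells.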